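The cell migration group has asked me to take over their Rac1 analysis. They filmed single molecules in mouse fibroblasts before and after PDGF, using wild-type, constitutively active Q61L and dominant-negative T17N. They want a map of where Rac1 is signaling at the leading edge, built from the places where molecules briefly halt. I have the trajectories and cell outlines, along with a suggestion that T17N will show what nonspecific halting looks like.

I should take the baseline from starved wild-type cells and track Rac1's exchange factors, along with its effectors, before calling any halt a signaling event. Any slow partner can stop a molecule. T17N works by holding on to exchange factors, so if those are anchored at the edge, it could halt more than Q61L while sending no signal.

I will list the likely partners, starting with Tiam1 and PAK, and request movies at matched times after PDGF. For each variant, expected trapping is roughly Σ pᵢfᵢ, the time share of each free or bound state multiplied by its trapped fraction, then summed.

Frequent halts, little GTP loading in a pull-down, and more exchange-factor colocalization than an inert membrane protein shows would together suggest unproductive upstream binding.

I am borrowing this reasoning from KRAS, whose activator SOS1 can be trapped about twice as much as BRAF. Even there, labs get mixed results, so it is only a hypothesis for Rac1. I will check it by depleting the candidate exchange factor and mapping T17N again.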